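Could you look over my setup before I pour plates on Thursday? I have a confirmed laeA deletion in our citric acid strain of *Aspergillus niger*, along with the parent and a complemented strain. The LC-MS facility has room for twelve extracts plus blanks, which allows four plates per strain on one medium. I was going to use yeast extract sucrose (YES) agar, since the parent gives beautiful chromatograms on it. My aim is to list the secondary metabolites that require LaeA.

Keep your strains and replication, but pour Czapek yeast autolysate (CYA) agar. On YES, a strain without LaeA goes on making asperrubrol, atromentin and JBIR86, although it needs LaeA for all three on CYA. You would see those peaks in your deletion and leave them off your list. Switching should cost you only a couple of compounds overall, whereas staying with YES could hide something like half of the affected ones.

Grow all twelve plates in darkness at 25 °C for seven days. Extract three plugs from each with ethyl acetate, dichloromethane and methanol, dry the extracts, and take them up in methanol. Look for gains as well as losses, and accept a change when complementation reverses it. Measure the pH too, since the deletion will acidify poorly and that could shift metabolites indirectly.

Describe your findings as dependence on CYA, and mark anything missing from both parent and mutant as untested. The evidence for this medium effect comes from one lineage, so add YES in a later run to see whether yours behaves likewise.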